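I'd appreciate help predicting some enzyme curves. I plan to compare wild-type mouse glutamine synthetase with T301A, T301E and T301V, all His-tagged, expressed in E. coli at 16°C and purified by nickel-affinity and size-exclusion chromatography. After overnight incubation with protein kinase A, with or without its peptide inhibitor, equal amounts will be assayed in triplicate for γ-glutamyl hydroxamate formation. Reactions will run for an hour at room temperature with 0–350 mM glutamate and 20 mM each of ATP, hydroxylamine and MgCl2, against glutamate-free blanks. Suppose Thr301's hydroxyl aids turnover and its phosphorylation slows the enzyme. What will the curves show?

Your enzyme leaves E. coli essentially unphosphorylated at Thr301, assembles into decamers, and then spends a night with kinase and ATP. It may lose some activity while waiting, but the inhibitor-treated sample waits just as long, so that comparison stays fair. A mutant would have to be markedly less stable to distort the ranking, and a fresh aliquot would reveal that. With no phosphatase present, any phosphate it gains stays on through the assay. Incomplete labelling would shrink the kinase effect without reversing it.

The enzyme then gets an hour with substrates. It can make at most 20 mM product, and accumulating ADP will slow it sooner, which could squeeze the faster curves together. That needs substantial conversion, though, and the colour is readable at around a millimolar. Keeping product below roughly 2 mM makes this a small concern.

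You should see curves that rise with glutamate and level off. Wild type with kinase plus inhibitor should have the highest plateau, and active kinase should lower it according to the fraction phosphorylated. T301A and T301V both lack the helpful hydroxyl, so they should plateau below unphosphorylated wild type even with the kinase blocked, although valine preserves threonine's shape. T301E also lacks it and adds a negative charge, so it should be low, probably the lowest. Each mutant's curves with and without inhibitor should roughly overlap, unless another phosphorylation site contributes. Your assumptions don't fix the Km shifts or where phosphorylated wild type falls among the mutants, so judge the kinase effect within each variant.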